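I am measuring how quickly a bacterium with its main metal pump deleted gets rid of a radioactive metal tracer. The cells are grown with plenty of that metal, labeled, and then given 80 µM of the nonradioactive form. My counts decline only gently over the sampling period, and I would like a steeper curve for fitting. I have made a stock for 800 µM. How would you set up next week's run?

Before using that stock, find the concentration that halves this mutant's growth. Near it, extra metal can inhibit cells and dilute their internal tracer, so a tenfold increase could flatten your curve further. Start at about a tenth of that concentration, keeping a large excess over tracer, and try several doses. Measure total cellular metal by ICP-MS before and after each, because counts miss unlabeled buildup. If label leaves more slowly while total metal shoots up, go lower. Evidence for this slowdown is sparse, so trust that check on your own cells.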